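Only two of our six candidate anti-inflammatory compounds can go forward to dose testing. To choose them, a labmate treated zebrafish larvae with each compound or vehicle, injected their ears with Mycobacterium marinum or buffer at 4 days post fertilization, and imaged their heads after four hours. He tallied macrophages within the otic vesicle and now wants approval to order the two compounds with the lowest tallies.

This ranking could discard the best inhibitor. In four-day larvae, recruited macrophages tend to collect around the vesicle, so even vehicle controls may have nearly empty ears. The shortfall has not been quantified.

Before ordering, he should add the cells in a surrounding band to each interior tally. He should fix its outer edge where macrophage densities in infected and buffer-injected controls converge, then rank compounds by mean infected total minus the matching buffer mean. The shortlist should survive modest changes in band width. For interior-only scoring, he should inject at three days.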